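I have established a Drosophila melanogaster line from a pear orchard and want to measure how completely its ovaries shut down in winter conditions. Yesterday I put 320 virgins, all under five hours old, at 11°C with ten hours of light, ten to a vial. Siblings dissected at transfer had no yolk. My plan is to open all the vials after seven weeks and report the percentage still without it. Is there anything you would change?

Yolk incidence under these conditions rises, falls and rises again without any warming. Expect it in roughly half your females at one to two weeks, in the fewest near three, and in about half by six to nine. Week seven would therefore probably understate how fully your line arrests.

Dissect four vials at each of weeks 1, 2, 3, 4, 6 and 9, counting females with any chamber at stage 8 or later. Report the whole curve and its minimum. Evidence across strains is thin, so let your own samples establish when arrest is deepest.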